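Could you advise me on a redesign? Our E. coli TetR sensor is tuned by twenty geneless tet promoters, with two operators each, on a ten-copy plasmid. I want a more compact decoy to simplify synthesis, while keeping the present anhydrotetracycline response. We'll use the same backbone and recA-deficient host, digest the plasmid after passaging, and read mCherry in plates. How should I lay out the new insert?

Repeat loss is the usual fear, but your host limits it and your digest would reveal it. I would think harder about the fact that compacting an array changes what surrounds each binding site. DNA that looks like packaging can affect how much protein a site holds. Where it forms a promoter, initiation may get in the way of binding, even with no gene attached, although that explanation is unproven and spacing may matter too.

Your obvious saving is to discard the promoter sequence and keep all forty operators. That should pull more TetR away from the reporter than you do now. You would get a leakier sensor, with lower fold induction, responding to less anhydrotetracycline, and so lose the curve you meant to keep.

Bare, spaced operators are better TetR decoys than the same number inside promoters, so you can go compact, but you will need fewer sites. Nobody has a general exchange rate. Build a series, say 10, 20, 30 and 40 operators, separated by varied 10–30 bp spacers, without sigma factor binding elements and with a terminator downstream. Run these beside your present decoy and the empty backbone, extending the titration below its usual range. Plot midpoint, leak and fold induction against sites per cell, and take the shortest array that adequately reproduces your present response.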